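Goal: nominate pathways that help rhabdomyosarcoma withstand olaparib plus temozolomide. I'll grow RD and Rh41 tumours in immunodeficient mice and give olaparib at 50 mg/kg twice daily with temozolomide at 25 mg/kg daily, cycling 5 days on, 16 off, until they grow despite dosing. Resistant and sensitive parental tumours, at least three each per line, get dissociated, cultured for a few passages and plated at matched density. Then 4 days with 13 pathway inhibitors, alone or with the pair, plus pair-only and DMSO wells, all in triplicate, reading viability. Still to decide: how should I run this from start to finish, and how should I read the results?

Let's follow a tumour cell. It meets five days of DNA damage, recovers for sixteen, and repeats this until its descendants grow through treatment. Then we digest its surroundings and let it divide on plastic without drug. Is it still resistant when we screen it?

It could forget a transient adaptation or lose protection from stroma. But we have selected it across repeated sixteen-day holidays, which favours heritable resistance, and a few passages add a broadly similar break. Most of the resistance would have to disappear to spoil the screen. That is unlikely, and our pair-only wells would show it directly.

Once plated, our cell needs to replicate for temozolomide lesions and trapped PARP to hurt it, so slow growth could resemble resistance. Four days should allow roughly two or three divisions, enough provided the DMSO wells keep growing and remain subconfluent.

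So we can proceed. We confirm progression during dosing, harvest resistant and parental tumours at similar sizes, keep each tumour separate, remove mouse cells and bank early passages. We titrate the pair, choose a dose that clearly separates parental from resistant cultures, and use inhibitor doses with modest effects alone. After matched plating, we read viability at day zero and day four, normalising to each culture's DMSO wells.

We nominate inhibitors whose combination viability falls below the product of the inhibitor-only and pair-only surviving fractions across independent resistant tumours. A stronger interaction than in parental cultures suggests acquired dependence, while a similar one suggests general sensitisation. We then confirm hits with dose matrices and a second inhibitor or knockdown.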